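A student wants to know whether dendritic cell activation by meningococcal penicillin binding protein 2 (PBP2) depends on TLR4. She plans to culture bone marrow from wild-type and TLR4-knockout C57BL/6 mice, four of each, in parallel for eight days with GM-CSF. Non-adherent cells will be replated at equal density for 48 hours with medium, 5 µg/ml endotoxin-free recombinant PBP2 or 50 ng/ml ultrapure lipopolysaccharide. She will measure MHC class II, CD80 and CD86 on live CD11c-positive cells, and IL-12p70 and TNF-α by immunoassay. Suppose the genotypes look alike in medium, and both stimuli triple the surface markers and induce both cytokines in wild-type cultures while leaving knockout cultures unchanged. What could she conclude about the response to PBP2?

Let's start with what changes between the cultures. Wild-type cells respond to PBP2, knockout cells do not, and lipopolysaccharide behaves exactly as the genotypes predict.

We might ask whether the knockout cells are simply dead or unable to mature, since neither stimulus demonstrates a TLR4-independent response. That would require a near-total defect in four separate preparations grown alongside responsive ones. Yet we are gating on live CD11c-positive cells, the genotypes look alike in medium, and TLR4 is not needed for GM-CSF-driven differentiation or signalling by other Toll-like receptors. General failure is therefore unlikely. A CpG well would demonstrate competence directly, but our reading does not hinge on it.

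We should also consider endotoxin, which would give the same pattern. Matching 50 ng/ml would take about 1% contamination by mass, although much less could activate these cells. Even those lower active amounts are readily detectable, so a preparation verified as endotoxin-free makes this unlikely too.

She can conclude that PBP2-induced upregulation of MHC class II, CD80 and CD86, and secretion of IL-12p70 and TNF-α, require TLR4 in these mouse bone-marrow-derived cultures at this dose and time. Whether PBP2 binds TLR4 directly would need a separate binding experiment.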